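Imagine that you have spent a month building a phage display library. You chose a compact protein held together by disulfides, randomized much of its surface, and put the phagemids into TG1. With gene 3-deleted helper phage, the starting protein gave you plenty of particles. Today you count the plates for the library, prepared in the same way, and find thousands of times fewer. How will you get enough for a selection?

Change the producer cells. Superinfection requires F pili, which may also let harmful variants spread through the culture. That explanation is unproven, but you can test for suppression by seeing whether library cells depress a parent culture's output. Purify the library plasmids and electroporate them into an F-negative strain, such as DH5alpha, already carrying the helper genome. Aim for three transformants per clone to retain about 95% of an even pool, then grow overnight at 32°C with both antibiotics. Save TG1 for cloning, titering and recovering phagemids after each round.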